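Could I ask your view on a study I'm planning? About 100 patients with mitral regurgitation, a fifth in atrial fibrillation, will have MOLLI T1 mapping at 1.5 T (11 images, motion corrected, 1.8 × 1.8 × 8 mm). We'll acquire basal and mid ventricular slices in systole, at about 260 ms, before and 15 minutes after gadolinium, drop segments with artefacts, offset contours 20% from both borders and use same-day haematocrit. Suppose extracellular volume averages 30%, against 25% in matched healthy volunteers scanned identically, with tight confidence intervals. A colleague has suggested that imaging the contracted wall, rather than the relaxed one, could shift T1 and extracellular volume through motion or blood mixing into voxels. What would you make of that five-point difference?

MOLLI fits a recovery curve to images taken at the same point in successive heartbeats, so what matters is that the wall returns to the same place. Near end-systole it is briefly still, and that timing varies less with irregular beats than diastole does, which helps in atrial fibrillation. Could blood still contaminate the voxels? The contracted wall is thicker, and you're trimming both borders, so there should be less mixing. Cardiac phase might shift extracellular volume by roughly one point, but your volunteers share that shift. So my worry can't explain five points. I'd read the difference as real extracellular expansion in the patients, consistent with diffuse fibrosis.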